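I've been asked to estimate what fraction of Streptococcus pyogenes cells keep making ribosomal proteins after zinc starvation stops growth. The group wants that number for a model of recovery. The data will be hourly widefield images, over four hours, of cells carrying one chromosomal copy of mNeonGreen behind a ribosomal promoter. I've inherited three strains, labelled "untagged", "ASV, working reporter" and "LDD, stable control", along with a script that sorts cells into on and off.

My fraction means nothing unless active cells are visible. In this species ASV can make them almost invisible, so the script would call them off. I'll use LDD despite its label, since it should stay visible yet lose about half its signal three hours after synthesis stops. That expectation has narrow support, so I'll check growing cells against a promoterless strain and block translation in a parallel sample at arrest. Silent cells should dim without going dark, so I'll infer continued expression only where untreated cells outshine that blocked distribution.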